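A primer-extension assay is supposed to show a polymerase lengthening a short piece of RNA. With one viral enzyme, an awkwardly seated primer works weakly in a partial nucleotide mix, then fails when another nucleotide is supplied. The newcomer probably wins the active site.

Something similar happens on diagnostic strips that use one antibody twice. Adding more of the gold-tagged copy can fade the result, probably because it leaves the capturing copy nowhere to bind. In each case, two reasonable ingredients turn out to need the same limited thing.

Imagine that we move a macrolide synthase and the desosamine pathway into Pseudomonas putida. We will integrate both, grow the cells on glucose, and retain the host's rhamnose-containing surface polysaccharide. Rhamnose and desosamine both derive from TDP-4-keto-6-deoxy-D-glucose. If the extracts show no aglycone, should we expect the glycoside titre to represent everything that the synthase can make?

Two routes leave one branch point, so traffic down either may starve the other. Here they contend for a metabolite instead of a binding site, and desosamine may lose. From E. coli we also know something that competition does not predict: adding sugar genes can cut total polyketide many times over while leaving no aglycone. The mechanism is unknown. In Pseudomonas, then, we should suspect a titre below capacity, without assuming its size.

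Complete glycosylation cannot certify the sugar supply, since removing competing pathways in E. coli can still multiply titre more than tenfold. Build the matching strain without sugar genes, and compare molar totals in triplicate, using separate calibrations. If the glycosylating strain makes far less, try reducing RmlC activity while preserving RmlA and RmlB. Check that this host tolerates the change, and judge it by absolute glycoside titre.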